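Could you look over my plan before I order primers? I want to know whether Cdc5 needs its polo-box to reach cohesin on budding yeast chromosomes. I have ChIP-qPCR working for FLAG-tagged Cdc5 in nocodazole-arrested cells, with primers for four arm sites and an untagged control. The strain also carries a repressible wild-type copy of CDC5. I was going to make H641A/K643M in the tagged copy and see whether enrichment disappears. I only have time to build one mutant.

Make W517F/V518A/L530A your one mutant, because altering the peptide-binding cleft nearly eliminates recruitment to cohesin. H641A/K643M changes only the phosphate-contacting pincer. Although it cripples phosphopeptide binding in vitro, expect roughly 50–70% of the ChIP signal to remain, making docking look partly dispensable.

The cleft allele cannot support growth, so keep wild-type CDC5 on until cells are arrested in G1. Repress it for about 30 minutes, then release into nocodazole under continued repression. Confirm matching protein levels, and calculate (mutant − untagged)/(wild type − untagged) from ChIP/input at each site.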